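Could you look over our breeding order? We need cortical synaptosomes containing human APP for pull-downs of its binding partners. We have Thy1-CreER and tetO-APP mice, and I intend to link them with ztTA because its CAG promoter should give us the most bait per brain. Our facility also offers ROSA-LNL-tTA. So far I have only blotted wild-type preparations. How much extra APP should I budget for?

Order ROSA-LNL-tTA instead, and budget for total cortical APP of roughly two to three times normal. For ztTA, budget for no human bait at all. Despite its stronger promoter and good reporter performance, it can leave tetO-APP silent under neuronal CreER drivers. Excision, tTA production and responder activation must all succeed, and CAG guarantees none of them.

Before scaling up, breed about four each of nontransgenic, responder-only, converter-plus-responder, uninduced triple and induced triple mice, keeping the triples heterozygous. Give tamoxifen at about eight weeks, after checking tolerability, and collect cortex two weeks later.

Blot whole homogenate first, so that fractionation losses cannot be mistaken for failed expression. Look for human APP with 6E10 beside a positive lysate. Then use Y188 and divide each APP/GAPDH ratio by the nontransgenic mean. A value of 1 means nothing was added. If the human band is missing, examine stop-cassette excision and tTA transcripts.

This recommendation rests on limited evidence that could reflect one colony, so include ztTA in the pilot if you want to check your facility's stock.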